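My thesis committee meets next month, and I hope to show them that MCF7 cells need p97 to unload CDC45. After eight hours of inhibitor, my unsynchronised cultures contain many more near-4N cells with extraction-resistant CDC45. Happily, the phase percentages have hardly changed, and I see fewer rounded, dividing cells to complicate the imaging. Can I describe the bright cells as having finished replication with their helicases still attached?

Fewer dividing cells despite unchanged phase percentages suggests that the whole cycle has slowed. Your near-4N cells could therefore still carry unfinished forks.

Mark replicating cells first with 10 µM EdU for 20–30 minutes, then wash and start treatment. Follow their DNA content at zero, four and eight hours, continuing until vehicle cells complete S phase. If the treated cohort trails behind, you cannot attribute all the CDC45 to terminated replisomes. Seek confirmation by depleting LRR1 or UBXN7, checking that DNA synthesis stays normal.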